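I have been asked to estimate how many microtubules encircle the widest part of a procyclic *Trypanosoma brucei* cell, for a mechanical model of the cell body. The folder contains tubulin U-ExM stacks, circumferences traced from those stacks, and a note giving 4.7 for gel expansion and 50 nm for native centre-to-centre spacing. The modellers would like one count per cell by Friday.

These images arise when a gel swells and enlarges embedded structures, sometimes unequally. Corset spacing typically becomes about 300 nm, apparently sixfold, although cell length and axonemes track the gel. Dividing circumference by the predicted 235 nm could therefore inflate my counts by nearly 30%.

I'll Fourier-transform ten level patches at the widest region, look throughout 190–470 nm, and check by inverse transformation that the strongest band accounts for the stripes. Its mean and spread will set my automated window. Each count is then expanded circumference divided by measured period.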